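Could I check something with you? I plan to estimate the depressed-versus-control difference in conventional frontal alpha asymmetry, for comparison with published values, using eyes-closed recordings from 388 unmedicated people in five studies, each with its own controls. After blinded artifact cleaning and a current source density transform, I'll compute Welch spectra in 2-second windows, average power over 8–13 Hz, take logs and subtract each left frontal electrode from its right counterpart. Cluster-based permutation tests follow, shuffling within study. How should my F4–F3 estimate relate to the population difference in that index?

My first thought is that averaging 8–13 Hz and subtracting mirror-image electrodes could dilute a narrowband effect or miss one located differently in each hemisphere. But those operations define the index you want. The population value contains the same dilution, so this creates no bias.

Next I ask what else each step does. Gel and electrode contact affect noise, but would need to differ by both side and diagnosis to create a spurious difference, which seems unlikely. Cleaning removes a little brain signal, probably similarly in both groups, and two-second windows blur the band edges only slightly.

The current source density transform does more, suppressing broadly distributed activity as well as removing the reference. That can change the index appreciably, so I'd compare magnitudes with published values using the same transform, and mainly compare direction with other montages.

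I'd expect your F4–F3 estimate to be approximately unbiased for the population difference in that index. With reasonably balanced groups, its standard error should be roughly 0.1 standard deviations, giving a 95% interval of about ±0.2. I'd combine within-study differences and report the estimate whether or not it falls in a significant cluster. Negative depressed-minus-control values would mean relatively more left alpha in depression.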